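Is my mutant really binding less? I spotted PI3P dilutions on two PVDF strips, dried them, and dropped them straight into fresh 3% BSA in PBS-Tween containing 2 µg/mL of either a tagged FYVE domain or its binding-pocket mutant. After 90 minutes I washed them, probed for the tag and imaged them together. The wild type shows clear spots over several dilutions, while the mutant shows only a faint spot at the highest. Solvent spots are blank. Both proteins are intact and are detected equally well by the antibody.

Spots like these appear when protein holds on to the lipid through the washes and an antibody then finds its tag. A faint spot therefore means that little protein was retained.

That can mislead when a membrane has been blocked before it meets the test protein. The blocker may cover the small lipid head groups, although that explanation is unproven, and a real binder can look negative. But your dried strips went straight into BSA that already held the protein, so the blocker had no head start. Your wild type also shows that the PI3P was accessible.

The ordinary reading stands, and your mutant binds PI3P less well in this assay. Keep your protocol, repeat it with an independent protein preparation, and show both strips from one unsaturated exposure. Include a nonbinding lipid and an unrelated protein with the same tag. Spot brightness is not an affinity, so use microscale thermophoresis if you need a number, and check that the mutant folds properly before blaming the loss on a particular contact.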